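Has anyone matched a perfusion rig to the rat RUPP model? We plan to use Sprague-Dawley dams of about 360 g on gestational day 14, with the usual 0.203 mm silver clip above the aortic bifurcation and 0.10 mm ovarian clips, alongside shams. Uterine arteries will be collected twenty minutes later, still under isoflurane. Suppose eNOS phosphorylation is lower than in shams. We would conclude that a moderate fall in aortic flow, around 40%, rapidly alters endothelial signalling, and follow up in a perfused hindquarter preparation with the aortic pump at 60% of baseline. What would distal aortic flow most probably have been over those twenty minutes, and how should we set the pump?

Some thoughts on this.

I cannot say whether anyone has matched a rig, but I can test the 60% setting. Where does the 40% figure come from? It is the usual description of reduced uterine perfusion pressure in this model. Pressure is not flow. Nor does an established model tell me what happens in the first twenty minutes.

What does the clip physically do? The lower aorta of a 360 g dam is over a millimetre wide. The clip flattens it into a gap of 0.203 mm. Two layers of wall must fit inside, and each is roughly a tenth of a millimetre thick. That leaves almost no lumen. Flow through a slit falls with the cube of its height, so I expect something close to occlusion.

Could collaterals make up the loss? They can supply some blood and enlarge over days, which would explain how the animals cope. Twenty minutes is too short for that growth. The ovarian clips also restrict the main alternative route to the uterus. Could isoflurane help? It tends to lower arterial pressure, so I expect no rescue there. Might anaesthesia or handling explain the eNOS change? The shams share both, which makes that a small concern.

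What would lower phosphorylation mean, then? It could be a real response, but to abrupt loss of shear and possibly ischaemia. It would not show that a moderate reduction is enough.

I expect distal aortic flow to have been near zero, probably below a tenth of baseline. I am fairly confident of a severe fall and less sure of the number. I would not set the pump at 60%. First, I would measure flow just below the clip with a transit-time probe in a few dams over those twenty minutes. Then I would set the pump to that fraction, planning for a near stop.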